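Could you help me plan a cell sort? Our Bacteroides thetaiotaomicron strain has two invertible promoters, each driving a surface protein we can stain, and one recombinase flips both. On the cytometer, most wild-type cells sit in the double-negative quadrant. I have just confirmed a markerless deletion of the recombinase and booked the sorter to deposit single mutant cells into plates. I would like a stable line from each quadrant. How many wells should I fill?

Postpone the sort, and first give your mutant its recombinase back on a plasmid you can later remove. The deletion froze the founding cell's orientations, probably OFF/OFF, so extra wells would only collect more of that genotype.

1. Introduce the gene, with a working promoter, on a replicating shuttle vector. An integrating vector would be hard to lose.
2. Grow under selection until orientation PCR shows plenty of ON and OFF at both switches. Plasmid expression can erase the native preference, populating quadrants that were nearly empty.
3. Passage several cultures without antibiotic, then sort and patch the resulting clones to find sensitive ones.
4. Type these by PCR, since a cell sorted while carrying plasmid may have switched afterward. Confirm that vector and recombinase are gone and that orientations survive passage.

Keep several independent lines per genotype. Draw generous gates, because one locus can alter expression of the other. Loss of bias is documented for only one recombinase, so stain the plasmid-bearing culture before rebooking. If it remains lopsided, passage longer or adjust expression.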